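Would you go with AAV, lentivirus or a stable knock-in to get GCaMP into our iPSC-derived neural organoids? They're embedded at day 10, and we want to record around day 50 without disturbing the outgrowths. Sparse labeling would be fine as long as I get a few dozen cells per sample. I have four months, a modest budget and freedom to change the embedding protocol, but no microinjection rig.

I'd use lentivirus before aggregation, which leaves the outgrowths untouched. Transduce iPSCs with hSyn-GCaMP6s at an MOI around 1, select through a separate constitutive marker, and mix them with unlabeled cells at 2, 5 and 10%. Silencing is the main risk, so use early passages and check fluorescence around day 35 to 40.

AAV is the fallback. Add roughly 10^10 to 10^11 vector genomes of AAV1 or AAV-DJ hSyn-GCaMP per organoid to the medium around day 30 to 35. Embed in a thin, dilute layer to improve access, and expect mostly superficial labeling. To add lentivirus late instead, embed a few spares in Matrigel mixed 1:1 with packed 0.5% alginate microgels, which admits virus that plain Matrigel blocks. This is unproven for neural organoids, so check labeling and outgrowth.

A knock-in would consume most of your four months, unless you can obtain an existing line. Stagger two batches, and test a spare organoid with KCl, since day 50 spontaneous activity can be sparse.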